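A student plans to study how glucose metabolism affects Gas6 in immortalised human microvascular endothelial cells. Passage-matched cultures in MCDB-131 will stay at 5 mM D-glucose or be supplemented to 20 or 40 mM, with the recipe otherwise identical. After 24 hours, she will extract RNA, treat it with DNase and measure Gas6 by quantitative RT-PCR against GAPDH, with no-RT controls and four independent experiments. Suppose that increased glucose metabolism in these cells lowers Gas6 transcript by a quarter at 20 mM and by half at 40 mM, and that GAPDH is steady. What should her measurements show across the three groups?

Let's follow the Gas6 message from the cell to the number. We start with 100 copies at 5 mM glucose for every 75 at 20 mM and 50 at 40 mM. Those are already changes in transcript abundance, so we needn't allow extra time for old message to decay. Gas6 protein is secreted, but its mRNA stays overwhelmingly in the cells we harvest.

Could anything else move that starting pool? The added glucose raises osmolarity by about 15 and 35 mOsm/L, roughly 5% and 12%. To erase the metabolic effect, that would have to raise Gas6 by a third and twofold, respectively. Cells regulate their volume well within 24 hours, and nothing here suggests such a large opposing response. A smaller contribution is possible, and these three groups alone couldn't identify it.

Next we remove the medium, losing any detached cells, but their Gas6 and GAPDH leave together. Extraction leaves some RNA behind, again with little effect on the ratio. DNase removes genomic DNA that could pad the signal and flatten the decline, and the no-RT controls check that it worked. Reverse transcription may copy the two messages with different efficiencies, but that bias is shared across groups and cancels when we divide by the 5 mM value. Finally, PCR roughly doubles each template per cycle, and GAPDH is steady, so our denominator adds no trend.

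We should therefore see relative Gas6 levels of about 1.00, 0.75 and 0.50 at 5, 20 and 40 mM. With efficient amplification, the normalised Gas6 Ct comes about 0.4 cycles later at 20 mM and one cycle later at 40 mM. An osmotically matched mannitol or L-glucose group would help her attribute that fall to metabolism, but the expected measurement remains the same stepwise decline.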